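Filters that tolerate no departures from the ideal tend to throw away real discoveries. Maize geneticists tracing a mutation that restores pollen fertility may insist on finding it in every fertile descendant. But fresh mutations elsewhere also restore fertility, and one such plant can eliminate the right gene.

Cell biologists who count mammary progenitors by the visible structures they grow face a similar loss. Progenitors making tiny clones score as absent until the apparently empty wells are replated. Both rules demand something that truth doesn't always supply.

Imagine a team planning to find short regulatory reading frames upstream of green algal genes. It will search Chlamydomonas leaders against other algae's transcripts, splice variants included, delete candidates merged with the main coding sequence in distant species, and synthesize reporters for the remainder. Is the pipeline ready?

Again, an absolute requirement precedes any test, putting irregular positives at risk. A few merged transcripts get the veto of the exceptional maize plant, and the deleted candidates, like empty-looking wells, go unexamined. Regulators could be written off as annotation mistakes.

That is only a suspicion in algae, but in flowering plants a true regulator can be merged in about a quarter of related transcripts, across distant lineages. The team should first measure merged fractions, from at least ten transcripts each, and check whether the plant cutoff of 0.3 retains any known algal regulators. Without those benchmarks it stays provisional. Candidates narrowly below it are unresolved and should get reporters.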